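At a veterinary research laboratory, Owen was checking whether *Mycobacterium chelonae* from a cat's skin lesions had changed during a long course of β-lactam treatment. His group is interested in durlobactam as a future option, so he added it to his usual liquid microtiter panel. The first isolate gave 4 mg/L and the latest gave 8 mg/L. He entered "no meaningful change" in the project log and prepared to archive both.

Owen is right that a single doubling falls within assay noise, but his entry claims too much. In the close relative *M. abscessus*, durlobactam resistance can be nearly invisible in broth. Cells without functional PonA1 can have an agar MIC over sixteen times their parent's and still give a pair of liquid readings like his. Whether *M. chelonae* behaves this way is not established, so he should check directly.

I would set up agar dilution on 7H10, covering 1 to 128 mg/L in doubling steps, with a drug-free control and a susceptible reference. Both isolates should go on together as 15 µL spots at OD600 0.05. This species prefers about 30 °C, and he must confirm that five days gives adequate control growth. He can then divide the latest isolate's lowest inhibitory concentration by the first isolate's. A repeatable ratio of four or higher would indicate reduced susceptibility and justify sequencing for relatedness and *ponA1* changes.

For now, the log should read, "No shift detected in broth; agar result pending."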